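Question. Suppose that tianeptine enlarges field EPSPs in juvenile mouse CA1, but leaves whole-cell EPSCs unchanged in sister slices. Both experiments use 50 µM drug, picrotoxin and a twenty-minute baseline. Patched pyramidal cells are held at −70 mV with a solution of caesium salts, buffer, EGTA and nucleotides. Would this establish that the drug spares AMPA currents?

Model answer. One method leaves cells intact, while the other rinses their interior. Rinsing away an inhibitor can imitate, and so conceal, a treatment that counters it.

Here the patched cells lose polyamines, which limit calcium-permeable AMPA receptors. Their EPSCs may have grown before tianeptine arrives, so the null could be false. Picrotoxin excludes GABA-A disinhibition as the source of the field effect.

Include 100 µM spermine in the pipette, even at −70 mV. Tianeptine and δ agonists can then enhance EPSCs, apparently by unblocking postsynaptic receptors. Whether µ agonists enhance them directly is disputed, and needs testing with and without picrotoxin. As published findings are mixed, interleave both internals and record from break-in. If washout is responsible, spermine should prevent an early rise and restore the drug response.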